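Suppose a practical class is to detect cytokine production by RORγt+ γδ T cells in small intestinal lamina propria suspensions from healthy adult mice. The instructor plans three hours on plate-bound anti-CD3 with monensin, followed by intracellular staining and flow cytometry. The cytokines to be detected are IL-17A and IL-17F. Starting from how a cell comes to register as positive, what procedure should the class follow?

A cell registers as positive when three things happen. The stimulus induces the cytokine, the protein stays inside the cell, and an antibody reaches enough of it to give a signal above background. A stimulus must therefore be judged against the particular cytokine being measured.

In these cells, the first condition fails for IFN-γ under standard stimulation. They make negligible amounts with anti-CD3 or PMA/ionomycin alone, although they produce it when IL-23 precedes PMA/ionomycin. The class, however, is detecting only IL-17A and IL-17F, and anti-CD3 is sufficient to induce both. The instructor's plan is sound, and its steps follow from the three conditions.

1. Induction requires cross-linking of the T cell receptor complex. Coat the wells with anti-CD3 at 5 μg/ml and wash away unbound antibody.
2. Protein synthesis requires healthy cells. Add the lamina propria lymphocytes in supplemented RPMI 1640 with 10% FBS.
3. Secreted cytokine cannot be assigned to its source. Include monensin (GolgiStop, 1 μl/ml) and incubate for 3 hours at 37°C so that it accumulates inside.
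4. Dead cells bind antibodies nonspecifically, and the suspension contains many lineages. Stain for viability, CD45, CD3, TCRγδ, CD4, CD8, CD19 and TCRβ.
5. Antibodies cannot cross intact membranes. Fix and permeabilize, then stain RORγt, IL-17A and IL-17F.
6. The denominator must contain only the intended population. Gate live single CD45+CD3+TCRγδ+RORγt+ events lacking CD4, CD8, CD19 and TCRβ.

If the gate holds N cells and n of them stain for a given cytokine, the responding percentage is 100 × n/N. The class should run the three-hour anti-CD3 stimulation as planned and report that percentage for IL-17A and for IL-17F.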